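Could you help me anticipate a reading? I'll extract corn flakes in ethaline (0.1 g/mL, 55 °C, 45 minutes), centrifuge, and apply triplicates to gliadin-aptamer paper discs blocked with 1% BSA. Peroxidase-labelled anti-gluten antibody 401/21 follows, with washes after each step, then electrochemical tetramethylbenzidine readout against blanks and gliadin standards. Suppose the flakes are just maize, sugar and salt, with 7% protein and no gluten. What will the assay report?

Expect a current indistinguishable from the blank, reported as gluten below the detection limit.

The extract could contain at most about 7 mg/mL of maize protein, and probably much less after toasting, so it is reasonable to wonder about zein sticking or cross-reacting. To give a signal, though, it would have to stay on the BSA-blocked disc through the washes and also retain the labelled antibody. Zein is a prolamin, but its sequences differ substantially from the wheat gluten repeats that these reagents target, so appreciable binding is unlikely. Unbound peroxidase will wash away, leaving only background TMB oxidation, while your gliadin standards give currents that increase with concentration.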